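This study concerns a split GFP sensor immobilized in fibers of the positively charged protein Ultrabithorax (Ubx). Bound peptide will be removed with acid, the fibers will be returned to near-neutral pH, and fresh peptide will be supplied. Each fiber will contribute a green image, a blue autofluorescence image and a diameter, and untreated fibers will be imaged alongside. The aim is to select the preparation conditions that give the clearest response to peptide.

Most people would first strip in low salt and select the treatment leaving the darkest fibers. However, a dark fiber may be unable to respond. Negative residues around the vacated pocket appear to bind Ubx on neutralization and obstruct it, so our main variable will be the salt that screens this attraction.

We will test 0.5–1.5 M NaCl in 0.25 M steps, applying each concentration during both stripping and refolding. Each group will then be divided for overnight incubation with or without 120 µM peptide.

Green intensity will be divided by diameter and blue dityrosine intensity, then by the corresponding value for untreated fibers. We will select the highest ratio of signal with peptide to signal without it.

We expect 1.0–1.25 M to work, 0.5 M to permit little rebinding, and 1.5 M to leave excessive background. Darkness in both groups will prompt more salt, whereas brightness in both will prompt less salt, thinner fibers or less sensor. Because the expected window has little replication behind it, we will confirm our choice on an independent batch.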